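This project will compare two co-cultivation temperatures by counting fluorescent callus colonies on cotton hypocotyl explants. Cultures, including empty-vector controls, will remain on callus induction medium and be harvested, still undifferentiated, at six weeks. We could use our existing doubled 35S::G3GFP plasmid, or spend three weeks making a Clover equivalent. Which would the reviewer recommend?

Autofluorescence from wounded tissue is the customary objection, but your empty-vector controls will show how much to discount.

I also considered whether you are trusting a marker beyond the stage at which it is known to work. Labels that start out alike can diverge as cells specialise, making positive material look negative. In cotton, for reasons still unknown, G3GFP turns pale in somatic embryos while Clover and sfGFP stay bright under the same promoter. An embryo count could therefore come out too low with your plasmid.

That loss accompanies differentiation, however, and your experiment ends before any takes place. Every colony will be scored as callus, where both proteins give strong signal, so recloning would buy you nothing. Use the existing G3GFP plasmid, and count colonies from both temperatures at the same settings as planned.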